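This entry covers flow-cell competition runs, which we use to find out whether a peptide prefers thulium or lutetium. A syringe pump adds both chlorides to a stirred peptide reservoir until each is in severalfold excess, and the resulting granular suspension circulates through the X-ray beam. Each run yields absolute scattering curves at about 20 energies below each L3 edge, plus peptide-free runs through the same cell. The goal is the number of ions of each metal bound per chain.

1. Subtract the peptide-free run and solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R at every q, with f′ and f″ for the metal being probed. Require I_R ≥ I_C²/I_S, because a violation signals a faulty separation.

2. Build lognormal spheres from three intermixed parts: peptide·Lnₓ, peptide-free LnCl₃ and water. This choice matters most. Even a blank from the same cell cannot cancel salt gathered inside granules. Without its own phase, that salt is booked as binding and can inflate the answer by a factor of about ten. Attaching chloride counterions to the complex does not cure this.

3. Assign the complex (1) and salt (2) independent densities d and volume fractions φ, so that metal content can vary apart from binding. Convert them to formula units per Å³ through n = φdN_A/M, with M the formula mass. Then use Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³) and n_Ln = xn₁ + n₂, where Z is electrons per formula.

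4. Match I_S, I_C and I_R to Δρ²P, Δρ·n_Ln·P and n_Ln²P in one fit, since they describe the same particles. P = rₑ²N⟨V²F²⟩ combines the classical electron radius, particle concentration, sphere volume and normalized amplitude. Refine x, N, d₁, d₂, φ₁, φ₂, mean radius and spread.

5. Repeat at the other edge, because each edge counts only its own metal in n_Ln, although both metals contribute electrons. Record each x. Using n_Ln/n₁ would put the salt back in.

6. Step through fixed x values, refit and plot chi-squared, then repeat with other realistic bounds. One shared form factor cannot uniquely apportion the metal, so record this sensitivity.

7. Multiply each x by the aggregated peptide concentration. Reject fits that need more metal than was pumped in.

8. Spin down a reservoir sample, wash and redisperse it, and assay metals by ICP-OES and peptide by ultraviolet absorbance. The salt phase is an inference from only one peptide system, so trust this assay whenever x is loosely determined.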